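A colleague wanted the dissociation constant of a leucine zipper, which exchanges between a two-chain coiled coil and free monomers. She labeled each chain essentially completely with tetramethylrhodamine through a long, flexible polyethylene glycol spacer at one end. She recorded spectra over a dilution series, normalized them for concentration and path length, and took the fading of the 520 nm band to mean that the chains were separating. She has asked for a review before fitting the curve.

Her interpretation is sound. The band reports stacked rhodamines, and it can mislead when a rigid assembly holds short-tethered dyes in orientations that prevent pairing. Loosening such an assembly may strengthen the band even as the sites move apart, which calls for anisotropy measurements with sparse-label and lifetime controls. Her long spacers let the dyes orient freely in the intact zipper, so there is no such restraint to release. Dissociation simply takes away each dye's partner.

She should proceed with the standard fit. For total chain concentration C and Kd = [M]²/[D], free monomer is [M] = (√(Kd² + 8·Kd·C) − Kd)/4. The fraction of chains paired is f = 1 − [M]/C. She can fit the normalized absorbance as εM + (εD − εM)·f, where εM and εD are the values per chain for monomer and dimer.

The dilutions should extend well to either side of Kd, and each should reach equilibrium. Because dye stacking can itself stabilize a pair, she should report the constant as that of the labeled zipper.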